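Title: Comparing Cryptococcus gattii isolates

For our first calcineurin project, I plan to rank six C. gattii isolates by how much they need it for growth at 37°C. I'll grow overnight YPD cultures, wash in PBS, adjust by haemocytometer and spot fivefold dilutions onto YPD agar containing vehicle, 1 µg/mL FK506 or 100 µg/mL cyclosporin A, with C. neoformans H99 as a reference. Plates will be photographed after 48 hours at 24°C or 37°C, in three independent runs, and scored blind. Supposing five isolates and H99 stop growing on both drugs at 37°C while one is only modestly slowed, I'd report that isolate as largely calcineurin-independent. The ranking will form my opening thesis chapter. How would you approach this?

Growth on these plates reflects both how much an isolate needs calcineurin and how completely the drugs inhibit it, so I need to see whether the design separates the two. General heat sensitivity is covered by the vehicle plates at 37°C, and general drug toxicity by the 24°C plates. Haemocytometer counts may misjudge viability, but each isolate's own vehicle series would expose that.

Using two inhibitors is a real strength. FK506 acts through FKBP12 and cyclosporin A through cyclophilin A, so a defect in one binding protein would not explain resistance to both. However, both drugs must cross the cell envelope, escape efflux and occupy enough of the same enzyme. An isolate with poorer uptake, stronger export or more calcineurin could retain activity on both drugs while depending on it completely. Modest slowing is just what partial inhibition would produce.

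H99 shows that the plates contain active drug, but it cannot show that the same external dose gives the same internal inhibition in another strain, let alone another species. Ranking the isolates assumes exactly that. Higher doses might be informative if growth stopped, but continued growth would remain ambiguous, particularly as cyclosporin A is poorly soluble. The other five would also be tied at no growth, so the supposed result supports two groups rather than a ranking.

The direct test is to remove the enzyme. If the outlier's deletion mutant grows at 24°C but fails at 37°C, it needs calcineurin and merely tolerates the drugs.

I would keep the screen, describing its result as inhibitor sensitivity, and add one experiment before claiming independence: delete CNA1 in the outlier and one sensitive isolate, with complemented controls, and repeat the temperature test. I am confident that the plates alone risk mislabelling this isolate, and I think incomplete inhibition is the likelier explanation.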